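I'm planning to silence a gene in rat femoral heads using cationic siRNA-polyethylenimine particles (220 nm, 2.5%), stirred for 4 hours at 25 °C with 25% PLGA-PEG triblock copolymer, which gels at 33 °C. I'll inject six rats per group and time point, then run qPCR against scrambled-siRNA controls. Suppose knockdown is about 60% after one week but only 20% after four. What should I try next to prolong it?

Fading knockdown suggests that the supply of active siRNA is running out. Charged particles could also shift gelation, which would matter if the mixture stayed liquid at body temperature. However, you have about four degrees of margin, ten times more copolymer than particles, and particles too large to enter the largely neutral micelles. A modest shift is likelier than failure to set, and these gels normally release much of their cargo within a few weeks anyway.

Depletion remains the best reading. Try nuclease-resistant siRNA with 2′-O-methyl and 2′-fluoro modifications in a slower-eroding, more lactide-rich gel, or give a second injection at about two weeks.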